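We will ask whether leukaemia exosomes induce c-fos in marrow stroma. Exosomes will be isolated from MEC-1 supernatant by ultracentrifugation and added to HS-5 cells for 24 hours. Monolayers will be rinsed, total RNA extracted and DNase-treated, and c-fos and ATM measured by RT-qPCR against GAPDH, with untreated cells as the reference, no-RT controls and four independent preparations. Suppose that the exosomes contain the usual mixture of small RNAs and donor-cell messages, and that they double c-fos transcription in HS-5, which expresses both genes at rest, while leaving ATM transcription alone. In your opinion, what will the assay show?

Your qPCR will count any matching message in the lysate, so the first thing to weigh is RNA delivered by the exosomes. MEC-1 and HS-5 are both human, the primers cannot distinguish their transcripts, and neither rinsing nor DNase removes internalised RNA. The no-RT controls would not reveal it either.

To mimic a doubling, though, the surviving cargo would have to equal the cells' entire resting pool of c-fos mRNA. Exosomes carry very little RNA, mostly short species and fragments, and any particular message is present in only a tiny fraction of them. As a rough illustration, uptake of ten thousand vesicles per cell, with one c-fos copy per hundred thousand vesicles, delivers a tenth of a copy per cell, against a resting pool of perhaps several to tens of copies. Much of that cargo would also be degraded during the incubation. Imported ATM is similarly unlikely to matter, and imported GAPDH would be swamped by the abundant cellular transcript.

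Timing also deserves a thought, because c-fos often rises and falls within a couple of hours of a stimulus. A brief pulse would be missed at 24 hours, but you are supposing a doubled transcription rate under continued exposure. Provided that this holds at harvest and message stability is unchanged, the short half-life of c-fos means that its level will track that rate closely.

I would expect c-fos to come out at about twice the untreated level, with a ΔΔCt near −1, and ATM to stay at about onefold. That rise would reflect real induction in HS-5, with a negligible contribution from donor messages.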